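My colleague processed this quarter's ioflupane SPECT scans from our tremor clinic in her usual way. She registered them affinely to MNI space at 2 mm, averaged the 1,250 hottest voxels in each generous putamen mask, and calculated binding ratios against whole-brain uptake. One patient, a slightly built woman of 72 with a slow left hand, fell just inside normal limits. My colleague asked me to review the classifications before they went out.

I would recalculate first, because a small head could be hiding this woman's deficit. Striatal size follows intracranial volume to only about the power 0.4, so affine enlargement overshoots, and 1,250 voxels sample just the brightest part.

For every scan, obtain DET, the absolute determinant of the native-to-template matrix in millimeters, and average round(1250 × DET^0.6) hottest voxels per side. If hers is 1.8, that means 1,779 voxels. Reprocess the controls too, since normal ratios will drop by roughly a tenth, and judge her lower side against the new limit.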